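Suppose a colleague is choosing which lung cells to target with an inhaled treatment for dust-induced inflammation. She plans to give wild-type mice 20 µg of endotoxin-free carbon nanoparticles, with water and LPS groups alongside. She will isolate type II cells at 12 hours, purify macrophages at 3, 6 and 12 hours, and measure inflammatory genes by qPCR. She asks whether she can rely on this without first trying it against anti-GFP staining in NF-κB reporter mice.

Yes, she can. For this exposure, qPCR of isolated populations identifies responders: type II cells induce Cxcl1 and Cxcl5, the latter roughly 20-fold. Reporter staining would be a poor benchmark, since it can be blank 12 hours after these particles even when LPS controls stain strongly. Requiring the two methods to agree could make her discard a responding population.

The controls she needs fit within the main experiment. She should confirm type II cell purity by pro-surfactant protein C staining, and purify macrophages by two hours of adherence and two rinses. That step matters because Tnf and Il1b can rise in total lavage cells without rising in macrophages. Instilling 0.1 µg of LPS provides the macrophage positive control.

For Cxcl1, Cxcl5, Tnf and Il1b, she should subtract the mean Ct of Actb and Hprt to obtain ΔCt, then subtract the same population's vehicle ΔCt to obtain ΔΔCt. She should go ahead as planned and shortlist target cells by their fold induction, 2^(−ΔΔCt).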